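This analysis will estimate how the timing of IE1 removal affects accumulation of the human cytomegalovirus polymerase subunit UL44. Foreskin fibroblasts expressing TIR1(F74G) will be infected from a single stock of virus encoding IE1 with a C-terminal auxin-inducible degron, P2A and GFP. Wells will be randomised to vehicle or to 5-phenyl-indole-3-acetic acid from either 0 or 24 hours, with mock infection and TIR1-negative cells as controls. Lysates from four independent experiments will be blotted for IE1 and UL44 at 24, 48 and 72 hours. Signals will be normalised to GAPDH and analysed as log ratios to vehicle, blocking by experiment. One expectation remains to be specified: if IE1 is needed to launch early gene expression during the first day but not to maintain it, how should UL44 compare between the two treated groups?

The comparison depends on removal being fast relative to the one-day window, so I'll start there. IE1 is made rapidly from a very strong promoter and could strain the degradation machinery. This degron system typically gives half-lives of tens of minutes, against many hours for undisturbed IE1, so I'd roughly expect a tenfold or greater reduction within a few hours. Ligand added at zero is present before IE1 appears, and degradation doesn't consume it. Residual IE1 could soften the effect, but substantial saturation would show on the IE1 blots.

Next I wonder whether UL44 made before 24 hours could simply persist and masquerade as continued expression. That would require the first day's pool to account for most of the later signal. UL44 normally rises severalfold or more between 24 and 72 hours, so a failure of maintenance should still leave that group well below vehicle.

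Finally, high multiplicity can partly compensate for missing IE1. That could shrink the gap or allow some catching up, but the premise is that IE1 is needed under these conditions, and compensation wouldn't reverse the order.

I would specify that UL44 is substantially lower with treatment from 0 hours than with treatment from 24 hours, most clearly at 48 and 72 hours. The early group should have negative log ratios to vehicle, while the late group should keep accumulating UL44, with log ratios near zero despite losing IE1. At 24 hours the late group is effectively untreated and UL44 may be faint, so that sample serves as a baseline.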